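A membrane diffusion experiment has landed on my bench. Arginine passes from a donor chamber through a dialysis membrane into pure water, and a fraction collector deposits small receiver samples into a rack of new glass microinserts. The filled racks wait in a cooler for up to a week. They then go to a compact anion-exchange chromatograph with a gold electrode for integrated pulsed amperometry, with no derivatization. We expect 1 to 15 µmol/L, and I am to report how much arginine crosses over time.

Each of these readings arises from a peak near the start of the chromatogram, where arginine emerges with anything else that is barely retained. Unwashed glass inserts contribute signal there just as vials do, so having no broth does not protect me. The contribution grows while liquid stands, from perhaps half a µmol/L to a few within a refrigerated week. My earliest fractions are both the weakest and the longest stored, so they could falsely suggest rapid breakthrough. Calibrating on injection day would leave that error in place.

I will put pure water in spare inserts and inject it immediately and after the longest wait, before assuming that glass loses any arginine. This check matters because the effect is sparsely documented and my inserts may differ. With the blank expressed as arginine concentration b, a fraction truly containing C is inflated by about 100 × b/C percent. Only fractions above 20b meet a 5% limit.

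I will collect into polypropylene, hold standards and blanks in it too, and give it the same water test.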